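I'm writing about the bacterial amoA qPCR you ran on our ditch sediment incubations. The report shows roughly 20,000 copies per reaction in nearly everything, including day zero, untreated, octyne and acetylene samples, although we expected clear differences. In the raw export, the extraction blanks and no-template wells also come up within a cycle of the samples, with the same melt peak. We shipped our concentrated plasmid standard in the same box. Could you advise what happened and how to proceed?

The results point to contamination of the qPCR with amoA DNA, so please don't use the reported values. With the controls amplifying like that, we should have rejected the run, and I'm sorry it reached you as a report. It says nothing about whether your treatments differed.

The likeliest source is a shared reagent, such as water, primers or master mix, carrying plasmid or earlier amoA product. The no-template wells never go through extraction, and such an even signal suggests something added to every well. Your standard could have entered a reagent during handling here, but leakage in transit alone would not explain those wells and would probably give patchy results. Primer dimer is unlikely if the melt peak also matches the standard, which a gel will confirm.

We should first run no-template controls with entirely fresh reagents in a clean area, swapping the old components back in one at a time. Alongside that, a vector-specific PCR on the reagents, blanks and several extracts would identify the source. A positive result implicates plasmid, while amoA without vector in the blanks favors amplicon carryover. A reaction spanning the vector and insert junction is best, because polymerase preparations can contain traces of vector DNA.

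Once the controls are clean, we should retest the extraction blanks and a few samples. If the blanks are negative, the existing DNA can simply be rerun with a fresh standard curve and a tenfold dilution to check inhibition. If they remain positive, we will need to extract again with a new kit. Subtracting the background would not rescue the data, because it is as large as the sample signal.

Could you send the vector name and tell us whether you have frozen sediment that was never in that box? Please keep it away from the plasmid, and ship any future standard separately, diluted and double bagged. You are unlikely to need to repeat the incubations.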